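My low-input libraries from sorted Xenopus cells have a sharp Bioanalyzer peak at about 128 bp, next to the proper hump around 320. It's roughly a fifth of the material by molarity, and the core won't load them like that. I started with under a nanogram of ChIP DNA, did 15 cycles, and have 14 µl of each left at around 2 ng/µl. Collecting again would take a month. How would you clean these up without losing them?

That peak is adapter dimer, and another AMPure XP or SPRIselect cleanup at 0.9x should remove most of it. You have about 28 ng per library, at roughly 10 nM, so even losing a third should leave enough to sequence. Ask the core for its minimum amount and dimer limit, and try your least precious library first.

Bring it to 50 µl with 10 mM Tris pH 8, which makes the ratio easier to pipette accurately. Add 45 µl of well-resuspended, room-temperature beads, mix thoroughly and leave for five minutes. Let it clear completely on the magnet, then remove and save the supernatant. Wash twice with 200 µl of fresh 80% ethanol, remove the last drops with a fine tip, and dry for about two minutes, stopping before the pellet cracks. Elute in 15 µl of Tris for five minutes, using low-bind tubes throughout.

Check 1 µl each by Qubit and high-sensitivity Bioanalyzer. Aim for about 1% dimer or less, because it clusters more efficiently than your library. If some remains, repeat at 0.9x, or at 0.8x if the first round barely helped, accepting some loss of short inserts. If the yield is unexpectedly poor, add beads to the saved supernatant to a total of 1.8x to recover the DNA.

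If the libraries are indexed and will run together, pooling before cleanup is a good alternative, since one larger sample tolerates two rounds better. Balance them by the molarity of the 320 bp hump alone, and hold back half of each as insurance.

Should you end up short, three or four PCR cycles with the library primers and another cleanup will rescue the yield. Do that only once the dimer is gone, as it amplifies preferentially. I'd keep gel or Pippin selection of about 200 to 600 bp as a last resort on the pool, because recovery is usually lower.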